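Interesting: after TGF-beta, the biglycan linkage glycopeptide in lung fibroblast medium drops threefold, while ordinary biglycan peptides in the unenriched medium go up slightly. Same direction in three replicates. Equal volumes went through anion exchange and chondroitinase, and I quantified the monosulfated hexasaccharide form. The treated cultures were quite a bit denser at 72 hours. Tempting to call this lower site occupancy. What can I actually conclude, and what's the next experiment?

You can conclude only that you recover less of that one glycoform, despite similar or higher biglycan. TGF-beta is known to lengthen biglycan chains and increase GAG output, so the denser cultures may have overloaded the anion exchanger or outrun the chondroitinase. They may also release more nucleic acids, which co-purify and can inhibit the enzyme, leaving octasaccharides instead of hexasaccharides. Altered linkage sulfation or phosphorylation would also look like this.

First, extract all linkage forms from your existing files, including longer remnants (379.1115 Da per extra disaccharide, 459.0683 if sulfated), and check whether other proteoglycans fell too. Then repeat with matched biglycan input, at full and quarter load, with excess enzyme and a bikunin spike for recovery. Treat with benzonase and ultrafilter before chondroitinase, keeping an aliquot without nuclease to check for inhibition.

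To test occupancy itself, blot unenriched medium for biglycan with and without chondroitinase. More free core in the undigested treated sample would support your idea. Losing just one of the two chains is better caught by targeted MS of the unmodified site, normalised to total biglycan.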